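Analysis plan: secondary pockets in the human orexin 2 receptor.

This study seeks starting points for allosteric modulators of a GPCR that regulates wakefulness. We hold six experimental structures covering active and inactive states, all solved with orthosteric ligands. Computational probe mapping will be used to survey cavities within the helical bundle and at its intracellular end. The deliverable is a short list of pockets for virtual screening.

Pockets in one structure compete for a finite pool of FTMap probe clusters, and in GPCRs the orthosteric and lipid sites often lead. Allosteric sites with potent ligands may attract only 7 to 13. We will therefore select by rank, since the soluble-protein requirement of 16 could cost roughly two in five genuine interior sites. No lower cutoff has been validated.

Each structure will be trimmed to its seven-helix domain, have missing side chains rebuilt, and be submitted to FTMap and FTSite. A pocket will advance if, in any structure, it meets one of these conditions:

1. It contains FTMap hot spot 0, 1 or 2.
2. It matches a top-three FTSite site.
3. It reaches the top three after adjacent hot spots in the same cavity, with centers within about 5 Å, are summed.

Ligand and lipid overlays will identify orthosteric and lipid sites. Because the third condition has little supporting evidence, we will first test the workflow on related receptors with known modulators. Our structures lack bound modulators, which may reduce recovery, and all selections will require experimental confirmation.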